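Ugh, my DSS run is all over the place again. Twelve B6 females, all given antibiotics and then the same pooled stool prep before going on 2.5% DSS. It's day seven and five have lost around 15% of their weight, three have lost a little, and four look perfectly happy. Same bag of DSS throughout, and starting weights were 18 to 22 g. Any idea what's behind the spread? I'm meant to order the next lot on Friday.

My best bet is uneven engraftment, since the same stool prep can settle differently in each cage and DSS severity depends heavily on the flora. Plot weight loss by cage and starting weight first.

- If severity follows cage, suspect the flora, especially if DSS began soon after gavage, which needs about a week or more to take. Compare any saved pre-DSS pellets with the prep by sequencing, since total load recovers even without engraftment. Next time, allow a two- to three-day washout, give three gavages and wait three weeks, mixing bedding between cages twice weekly.
- Unequal drinking also follows cage, so check any intake records. Weigh bottles daily, check the sippers, remove other water sources and replace the DSS every two days.
- If cagemates differ just as much, ordinary DSS variability is likelier. Match starting weights within about 2 g and use eight to ten mice per group across at least three cages.

The happy four may still have colitis, as weight loss often peaks on days eight to ten, so check stool blood, colon length and histology. The five at 15% need checking against your humane endpoint today, because they will probably keep falling after DSS stops.

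On Friday, order enough of one DSS lot for the whole series, ideally your current one, and get any mice from the same supplier room. Pilot 2% and 2.5% with a no-antibiotic group, which will show whether the transfer adds the spread. Confirm engraftment before DSS in that pilot, as some donor and recipient combinations fail despite antibiotics.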